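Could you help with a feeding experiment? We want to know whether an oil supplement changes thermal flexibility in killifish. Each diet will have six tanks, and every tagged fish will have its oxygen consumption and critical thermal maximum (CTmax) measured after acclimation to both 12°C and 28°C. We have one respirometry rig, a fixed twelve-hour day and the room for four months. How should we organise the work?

Most people would ask whether diet is confounded with tank, but six tanks per diet takes care of that.

I would look instead at the reuse of each animal, which makes one treatment the prelude to another. Organisms often respond to new surroundings according to where they have just been. One Bordetella bronchiseptica respiratory mutant fails in a defined broth when taken from blood agar, yet grows almost normally when taken from a solid version of that broth. Nobody knows why.

Your cold tank, like that broth, can be reached by two routes. Reaching it through the warm treatment would understate flexibility in CTmax and overstate it in metabolism. If the diets took different routes, you could credit the difference to the oil.

Killifish that have been acclimated and tested warm retain about 1°C of extra heat tolerance after four cold weeks, and consume less oxygen. No matching trace of cold is detectable at 28°C, so splitting the fish between orders supplies no opposite error to cancel it.

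I would give both diets four weeks at 12°C and then four at 28°C, measuring metabolism before CTmax each time. Keep some fish at constant temperature to reveal drift or retesting effects. If the rig forces you to use both orders, balance them within diets, provisionally allow six to eight weeks for the warm-to-cold leg, and compare orders at each temperature separately.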